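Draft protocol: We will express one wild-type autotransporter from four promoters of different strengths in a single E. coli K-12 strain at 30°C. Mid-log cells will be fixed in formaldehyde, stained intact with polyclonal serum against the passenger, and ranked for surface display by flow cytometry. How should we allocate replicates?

Comments: Replication helps only if binding tracks amount, which fails when groups expose their recognition sites unequally. Mouse TMC1, for instance, reaches the cell surface but takes up little biotin label, probably because its external lysines are unavailable. Similarly, one substitution can leave an exported passenger unstained despite a normal Western, apparently by refolding it, so dark mutants need an independent export test.

That requires a difference in the protein or its surroundings. Your constructs make the identical protein in the same host, so ordinary staining serves.

1. Grow three independent cultures per promoter.
2. Stain each complete set together, including an empty-vector control.
3. Rank by background-subtracted median fluorescence, counting cultures as replicates.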